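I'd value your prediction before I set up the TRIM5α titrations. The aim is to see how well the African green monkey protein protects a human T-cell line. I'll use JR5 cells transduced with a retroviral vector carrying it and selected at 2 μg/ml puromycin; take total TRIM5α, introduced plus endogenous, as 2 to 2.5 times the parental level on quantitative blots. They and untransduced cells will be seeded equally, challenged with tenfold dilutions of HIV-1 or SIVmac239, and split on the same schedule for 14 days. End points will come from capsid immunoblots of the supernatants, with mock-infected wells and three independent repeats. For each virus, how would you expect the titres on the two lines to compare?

A misleading result here would most plausibly be apparent protection caused by something other than capsid recognition, which mock-infected wells could not reveal. One candidate is excess TRIM5α, since heavy overexpression can stimulate innate signalling or exaggerate weak restriction. However, the total is only 2 to 2.5 times the parental level, making the introduced protein roughly comparable in amount to the endogenous one. Human TRIM5α restricts these viruses poorly, and so small an increase is very unlikely to shift an end point by even one tenfold step through nonspecific effects.

Another candidate is selection of cells that grow more slowly or carry less CD4 or coreceptor, since the comparator is untransduced. This would require a substantial change across the population. It is a real hazard with single clones but unlikely in a selected pool, and 14 days of spread allows modest delays to be made up.

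The opposite error would be missed protection, because a large inoculum can saturate TRIM5α and cells with little expression can support spread. This may permit breakthrough in the most concentrated wells, but titres are set at the dilute end, where saturation is least likely. Restriction also acts at each new round of infection, so a moderate block per cycle can keep capsid below detection at day 14.

The African green monkey protein recognises the capsids of both HIV-1 and SIVmac239, unlike the rhesus protein, which largely spares SIVmac239. Both viruses should therefore give markedly lower end-point titres on the transduced line than on parental JR5 cells. A rough expectation is a hundredfold to a thousandfold or more for each, although the exact size, and any difference between the viruses, must come from the titration. Such a drop can reasonably be read as specific restriction by the monkey protein, and the experiment can proceed as planned.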